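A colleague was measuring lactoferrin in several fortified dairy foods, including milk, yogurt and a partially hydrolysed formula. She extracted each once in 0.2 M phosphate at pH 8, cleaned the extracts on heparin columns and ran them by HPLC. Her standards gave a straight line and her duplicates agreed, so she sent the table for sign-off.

Before signing, measure spike recovery in every product, because external standards miss preparation losses. Plain phosphate often suffices, but laboratories disagree widely on partially hydrolysed formula, for untested reasons. Start with two warm extractions. If under about 90% of added lactoferrin returns, switch to pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Use all four together, and keep that pH, since raising it lowers recovery. Consider two or three extractions below 100 mg/100 g. Support for this recipe is limited, so repeat the spikes afterwards.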